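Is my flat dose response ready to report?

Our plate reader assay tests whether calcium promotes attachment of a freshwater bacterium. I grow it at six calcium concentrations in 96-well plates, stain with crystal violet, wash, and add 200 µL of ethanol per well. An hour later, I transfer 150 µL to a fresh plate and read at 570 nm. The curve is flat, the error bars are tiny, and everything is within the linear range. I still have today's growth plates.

Go back to the growth plates first. Your reader saw only dye that dissolved in ethanol. If calcium changes the film so that it releases a smaller share, rising staining can look flat, however precise the readings. Whether that happens with your organism needs testing.

Drain the wells and inspect them over something white. Put 200 µL of 10% (v/v) acetic acid into all of them, even colorless and zero-dose wells, covering the stained zone. Wait an hour, transfer 150 µL, and read at 570 nm against acid. While color remains, repeat at every dose until the signal nears background.

Use cell-free wells at each dose as blanks, and read 150 µL standards in each solvent. Then calculate mass = corrected absorbance × dilution factor × elution volume / that solvent's slope, using the full 200 µL as the volume.

Plot both fractions and their sum against dose. If ethanol recovers nearly everything, or a constant share, your original curve stands. Claim no change only when confidence intervals for differences in totals exclude meaningful effects, and remember that dye measures matrix as well as cells.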